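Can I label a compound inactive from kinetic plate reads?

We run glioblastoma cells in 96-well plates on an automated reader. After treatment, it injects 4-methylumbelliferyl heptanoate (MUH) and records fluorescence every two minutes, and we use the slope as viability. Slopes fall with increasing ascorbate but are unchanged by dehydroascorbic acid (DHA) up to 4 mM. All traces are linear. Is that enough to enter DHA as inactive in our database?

No, because a slope measures total esterase activity just as an endpoint does. Fewer cells with more activity each could produce an identical straight line. That explanation is untested, but MUH can look normal in DHA-treated glioblastoma wells that are short of up to roughly half their protein. Detecting ascorbate does not clear the assay for DHA.

Add sulforhodamine B (SRB) staining after the final read:

1. Wash the plate twice with cold PBS, then fix for 30 minutes in 10% trichloroacetic acid at 4 °C.
2. After four water rinses and drying, stain for 30 minutes using 0.4% SRB in 1% acetic acid.
3. Rinse in 1% acetic acid, dry, add 10 mM Tris base, and subtract absorbance at 620 nm from that at 520 nm.
4. Convert slopes and absorbances separately using 100 × (treated − blank) / (untreated − blank).

Also count cells by imaging parallel wells from before dosing through 48 hours. The discrepancy is documented in few lines, so check its size and both linear ranges in your format. If SRB and counts decrease, enter DHA as active and store both curves.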